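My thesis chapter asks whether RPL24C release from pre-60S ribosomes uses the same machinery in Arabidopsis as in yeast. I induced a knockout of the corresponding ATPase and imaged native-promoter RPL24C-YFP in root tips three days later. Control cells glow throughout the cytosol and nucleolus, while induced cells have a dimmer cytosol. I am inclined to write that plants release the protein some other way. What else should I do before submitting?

Hold that conclusion, because dimming is also what blocked release looks like with this fusion in Arabidopsis. Your images cannot separate free RPL24C from RPL24C on ribosomes, and the bound amount may have risen within a smaller total.

Repeat the induction with N-terminally tagged YFP-NOG1-1. Its yeast counterpart departs only after the RPL24C equivalent, and its normally nucleolar location makes cytosolic accumulation visible. Make sure uninduced roots show very little in the cytosol, and test shuttling with leptomycin B at 10 µg/mL, expecting nuclear retention.

At about three days, photograph both groups without changing settings. Look for higher mean cytosolic intensity after subtracting background. A cytosol-to-nucleus ratio is insufficient alone, since fading nuclei inflate it. There is too little published imaging to supply a cutoff, so use the scatter among your control roots.

Other maturation faults could also displace NOG1-1. Finish by collecting cytosolic 60S sucrose-gradient fractions from day-six callus for mass spectrometry, normalized to total signal. Enrichment of RPL24C, NOG1-1 and BUD20 over controls would support conserved machinery.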